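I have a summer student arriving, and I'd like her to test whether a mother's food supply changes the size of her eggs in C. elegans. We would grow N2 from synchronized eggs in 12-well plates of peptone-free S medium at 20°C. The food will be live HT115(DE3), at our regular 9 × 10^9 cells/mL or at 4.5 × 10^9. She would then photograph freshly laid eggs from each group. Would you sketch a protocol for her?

Your design can go ahead as written. A twofold cut is a concern when larvae in liquid depend on heat-killed bacteria, since that much dilution can push them into dauer. You are feeding live cells. Day-to-day culture experience, which is the basis for both margins, is that live food has to be thinned some 30- to 40-fold before dauers form. Your lower ration sits comfortably within the range in which larvae grow up.

Here is a protocol she can follow.

1. Harvest the bacteria and resuspend them in S medium at 9 × 10^9 cells/mL. Mix part of the suspension with an equal volume of medium to make the lower ration.
2. Bleach gravid adults, wash the released eggs thoroughly, and estimate their concentration by counting a few drops.
3. Fill six wells with each suspension at your normal volume, and add about 30 eggs per well.
4. Shake the plate at 20°C, and feed on your regular schedule.
5. About a day after laying begins in each well, move ten mothers to a seeded agar plate, using one plate per well. Let them lay for an hour, then remove them.
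6. Photograph the eggs at a single calibrated magnification. Measure their length, width and outline area from coded images.
7. Calculate one mean per well for each measurement, since worms sharing a well also share their food. Compare the six full-ration means with the six half-ration means, and give the difference with a confidence interval.

Have her seed the eggs directly into both concentrations in her first week, and book the microscope for the fourth and fifth days after seeding.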